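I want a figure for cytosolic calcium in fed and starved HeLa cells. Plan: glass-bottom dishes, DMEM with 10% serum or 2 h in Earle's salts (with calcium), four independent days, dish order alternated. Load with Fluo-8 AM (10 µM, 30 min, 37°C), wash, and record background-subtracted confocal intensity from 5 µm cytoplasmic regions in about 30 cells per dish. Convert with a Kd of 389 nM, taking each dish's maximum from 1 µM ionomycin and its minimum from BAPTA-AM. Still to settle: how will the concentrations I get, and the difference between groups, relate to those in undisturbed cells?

Fluo-8 AM enters cells, is trapped by esterase cleavage, and brightens on binding calcium without a useful spectral shift. Raw intensity therefore depends on both calcium and the amount of dye. The conversion is [Ca] = Kd × (F − Fmin)/(Fmax − F).

Could starvation change the dye signal without changing calcium? It could easily change loading, since serum esterases cleave the ester outside cells, and dye retention may differ too. But the amount of dye multiplies F, Fmin and Fmax alike, so calibrating each dish cancels it. A dish with twice the dye returns the same concentration. A false difference would need a change in the dye's affinity or in how much is trapped in organelles. Fluo dyes are only modestly sensitive to pH near normal cytosolic values, and two hours in properly buffered Earle's salts should not shift it far. With evenly stained cytoplasm, I have little reason to expect either effect to drive the comparison.

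The dye also buffers calcium, which blunts and slows transients. Resting free calcium is set by the balance of influx and pumping, however, so it should be little changed.

The absolute scale is less certain. The 389 nM Kd is a solution value, and affinity in cytoplasm is usually weaker, so the figures may be low by roughly twofold or more. That factor is shared by both groups and cancels in their ratio. The endpoints are also approximate, so I will take them in the same regions, at unchanged settings, in the same serum-free buffer for both groups, reading each at its plateau.

I expect approximate resting concentrations, roughly 50 to 150 nM in fed cells, and a difference whose direction and approximate fold change reflect undisturbed cells. I will keep each group in its own medium until calibration, report estimated concentrations with the assumed Kd, and compare dish means paired by day (n = 4).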